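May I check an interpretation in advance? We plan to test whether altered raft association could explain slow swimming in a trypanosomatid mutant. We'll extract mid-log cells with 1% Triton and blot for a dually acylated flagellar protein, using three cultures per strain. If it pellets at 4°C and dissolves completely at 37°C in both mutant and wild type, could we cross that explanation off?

Most people would ask whether the pellet is merely aggregated or bound to the flagellar skeleton, but complete release at 37°C would argue against both. The harder problem is excluding a partial defect with conditions that are either very easy or impossible to withstand. Wherever a test leaves capacity to spare, much of that capacity can vanish before the result changes. Yeast with a transport defect can import proteins into peroxisomes normally because the carrier Pex7 is in excess, and the defect emerges only when carrier is limited.

Your spare capacity comes from the cold, in which even weakly associated protein can remain insoluble. Warmth then releases it from either strain. You would know that association had not been abolished, but you might discard the right explanation for the swimming.

Before crossing it off, add an intermediate temperature, where the normal protein mostly holds and a weakened one lets go. Try 20°C first, adjusting on wild-type cells until the protein is just beginning to dissolve. Then give both strains ten minutes at that temperature in a controlled block, clear the supernatants at the same temperature, and compare pellet/soluble ratios across your three cultures. A lower ratio in the mutant would indicate weakened association and keep your explanation open.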